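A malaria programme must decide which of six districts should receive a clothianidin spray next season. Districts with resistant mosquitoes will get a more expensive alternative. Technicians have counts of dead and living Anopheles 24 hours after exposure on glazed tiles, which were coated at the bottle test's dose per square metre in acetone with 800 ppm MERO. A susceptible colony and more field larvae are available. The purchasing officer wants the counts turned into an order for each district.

Fix the MERO level and recalibrate on tiles before using any counts to buy spray. The reason follows from how a death comes about.

The coating sets the applied dose, D = concentration × volume ÷ area. Spreading 1.125 ml over a 15 × 15 cm tile makes D, in mg/m², 50 times the concentration in mg/ml. A mosquito dies when its uptake, roughly kD, exceeds its tolerance T, where k describes delivery. The median lethal dose is therefore the median T divided by k. Poor delivery and high tolerance produce the same counts.

Matching doses by area assumes that k is equal in both formats. That roughly holds for insecticides in plain acetone. For those needing MERO, the effective k can be about 10–200 times smaller on tiles, for unknown reasons. Every district could thus appear resistant. To isolate T, hold delivery constant and anchor it with susceptible insects.

1. Begin at 2000 ppm MERO, confirming that the adjuvant alone is tolerated. Moving up from 800 ppm can strengthen clothianidin tens of times on tiles, against a few times in bottles, yet still leaves a gap.
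2. Since k is unknown, expose the colony to fivefold dilutions from 500 to about 0.006 mg/m². Dry for one hour, expose for 30 minutes and score at 24 hours.
3. Since delivery varies between coatings, add doses around the transition and confirm nearly complete kill on independent batches.
4. Double the fitted dose killing 99.9% to get a provisional discriminating dose. Divide by 50 for mg/ml, and freeze the diluent, volume and timings.
5. Retest each district beside the colony and standard bottles. Colony survival points to the assay, and topical dosing helps separate k from T by bypassing the surface.

These ratios rest on thin evidence, and no tile discriminating dose is validated. Base the order on resistance confirmed in standard assays.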